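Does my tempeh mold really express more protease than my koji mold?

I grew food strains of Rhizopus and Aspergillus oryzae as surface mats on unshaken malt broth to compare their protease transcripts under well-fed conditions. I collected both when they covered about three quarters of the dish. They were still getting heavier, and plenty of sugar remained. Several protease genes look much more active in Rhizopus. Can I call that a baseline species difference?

Three quarters coverage is a lot of mycelium for a fixed volume of sugary broth. Molds can keep gaining mass after using up the free amino acids, and nitrogen shortage often induces proteases. Since species respond differently, equal coverage could create or conceal a difference.

Repeat with one broth batch and depth, keeping an uninoculated portion. For each mold, sample broth from about 10% to 80% coverage. Filter it, precipitate the protein, and measure free amino acids. An amino acid analyzer is best, because the cheaper ninhydrin assay with a glycine standard also counts ammonium. Divide spent by uninoculated concentration, and schedule harvests while about half or more remains.

In shallow oomycete cultures, that limit can arrive at just 20% coverage. Your molds and malt need their own calibration, including a check on which nutrient goes first.

Then assay every harvested dish, apply a preset window (40–70% remaining is plausible but untested), and report the concentrations. If they are similar and the protease difference persists, your interpretation is much stronger.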